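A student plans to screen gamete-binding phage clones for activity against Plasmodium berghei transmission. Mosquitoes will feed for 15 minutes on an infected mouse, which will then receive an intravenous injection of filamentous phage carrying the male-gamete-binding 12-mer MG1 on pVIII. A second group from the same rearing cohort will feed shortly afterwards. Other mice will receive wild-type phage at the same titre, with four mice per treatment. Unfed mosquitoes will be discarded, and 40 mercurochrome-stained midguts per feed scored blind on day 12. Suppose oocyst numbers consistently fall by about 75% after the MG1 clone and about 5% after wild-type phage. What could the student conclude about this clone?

Each mouse supplies its own baseline here, so I first wonder whether something besides the clone could lower the second feed. Infectivity can drift with time, anaesthesia or the injection itself, and endotoxin in a phage preparation can provoke host responses that impair gametocytes. But the wild-type mice undergo the same sequence and lose only about 5%. A dirtier MG1 preparation would have to cause nearly the whole 75% fall within a short interval, before much of a cytokine response has developed. With comparably purified stocks, that seems unlikely.

Then I think about the carrier. A filamentous phage is roughly a micrometre long and displays many peptide copies on pVIII, so it could coat or cross-link male gametes and hinder them in a way the free 12-mer never would. That could plausibly account for much of the effect. Would it change the answer, though? Wild-type phage has the same bulk and does almost nothing at the same titre, so simply having particles in the blood meal isn't enough. If MG1 anchors the particle to a gamete and the particle then obstructs it, that is how the clone works. The student is screening clones, so it would still be a true hit.

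The readout also suits the question. Injected phage can reach the blood meal, where gametes emerge, and day 12 oocysts in fed mosquitoes measure how much infection became established.

I would conclude that the MG1 clone reduces P. berghei transmission to mosquitoes, measured as oocyst burden, in a way that depends on its displayed peptide. The reduction is about 74% after correcting for wild-type phage, calculated as 1 − 0.25/0.95, and the clone deserves follow-up. Interference with male gametes or fertilization is the likeliest explanation, although oocyst counts don't identify the step. Claiming that free MG1 is active would require a separate test with synthetic peptide.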